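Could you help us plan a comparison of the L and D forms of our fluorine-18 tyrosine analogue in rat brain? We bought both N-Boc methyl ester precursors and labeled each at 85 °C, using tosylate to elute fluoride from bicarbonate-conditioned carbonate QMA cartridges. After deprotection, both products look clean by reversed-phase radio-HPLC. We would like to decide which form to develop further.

Remake the tracers first, because both are probably nearly racemic and would look misleadingly alike. Use N-trityl tert-butyl precursors, which can preserve configuration almost completely even with hydroxide. Boc tert-butyl esters protect only partly. Tosylate barely helps your methyl esters because it displaces base from the resin. Bicarbonate conditioning makes that eluate more basic, so rinse with water only. The precursor ranking has limited support, so before dosing rats, resolve a racemic standard by chiral HPLC and compare each product's enantiomeric excess with its precursor's.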